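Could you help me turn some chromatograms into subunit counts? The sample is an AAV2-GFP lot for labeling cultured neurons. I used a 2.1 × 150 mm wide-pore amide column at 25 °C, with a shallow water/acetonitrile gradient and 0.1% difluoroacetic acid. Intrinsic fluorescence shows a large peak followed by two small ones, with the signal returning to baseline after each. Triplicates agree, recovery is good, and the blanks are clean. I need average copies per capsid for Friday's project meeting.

You can calculate them from the runs you have. This kind of separation becomes misleading when a hot column, around 60 °C, merges VP1 with VP2 so that part of the first is counted as the second. Your column was at 25 °C and there is baseline between the peaks, so ordinary integration is appropriate.

Assign the large peak to VP3, the next to VP1 and the last to VP2. Integrate each from baseline to baseline, using the same settings for all three injections.

Next, count the tryptophans in each protein from your construct's sequence. Divide each area by its count, since a protein with more tryptophans gives more signal per molecule. Add the three corrected areas, divide each by that total, and multiply by 60. Do this for every injection and present the mean and standard deviation.

On Friday, describe the numbers as fluorescence-based estimates of the lot average, because the response correction is approximate. Include a chromatogram and the run conditions so that the next lot can be measured the same way.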